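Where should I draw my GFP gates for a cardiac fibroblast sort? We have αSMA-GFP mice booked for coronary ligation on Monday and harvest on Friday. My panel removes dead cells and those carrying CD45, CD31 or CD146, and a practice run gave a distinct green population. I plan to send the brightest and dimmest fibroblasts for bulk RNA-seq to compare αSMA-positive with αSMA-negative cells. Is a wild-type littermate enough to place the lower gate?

No GFP gate will give you a reliable αSMA-negative group on Friday. Four days after infarction, expect this reporter to miss around 80% of cells containing the protein, even though about nine in ten green cells are real. GFP probably just appears later. A littermate shows where background ends, but the missed myofibroblasts sit within that background and will blur your comparison.

Start with a pilot on day 4 exactly. Keep your fibroblast gate, then fix, permeabilize and stain for both GFP and αSMA. Place thresholds using an infarcted nontransgenic heart, fluorescence-minus-one tubes and uninjured fibroblasts, all handled alike.

Next, take three ratios. Sensitivity, s, is double-positive cells divided by all αSMA-positive cells. Purity, v, is double-positive cells divided by all GFP-positive cells. Prevalence, p, is αSMA-positive cells divided by all fibroblasts. The myofibroblast share of your lower gate is then c = p(1 − s)/(1 − ps/v). Calculate it even if s looks good, since it climbs with p.

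A live GFP sort is reasonable if s and v top 90% and c stays under 10%. If they fall short, as I expect, you have three options.

1. Keep Friday and sort on the protein. Apply fixable viability dye and surface antibodies, fix and permeabilize under RNA-preserving conditions, and stain αSMA with RNase inhibitors present. Collect antibody-positive cells and cells negative for both antibody and GFP. Use extraction and library methods suited to fixed material.
2. Move to a later day that passes the pilot. Day 10 is a good candidate, though the scar will have matured.
3. Keep live day-4 cells and describe the dark fraction as mixed.

Finally, assay αSMA protein and Acta2 RNA in the collected fractions, especially the negative one.

The timing evidence is sparse and comes from one line. The cutoffs and fixed-cell route are suggestions, so test RNA quality before committing your mice.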